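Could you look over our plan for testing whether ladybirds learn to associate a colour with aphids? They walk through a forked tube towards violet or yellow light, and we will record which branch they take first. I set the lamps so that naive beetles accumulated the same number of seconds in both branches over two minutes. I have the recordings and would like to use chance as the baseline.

Set the lamps using first choices, because that is what you will score. If one colour keeps beetles longer, equalising seconds tends to dim it until fewer choose it. Whether ladybirds behave this way needs checking, so extract first choices from your recordings and plot branch occupancy each second. An early lead that later reverses indicates cancelling biases. Then test several intensity ratios, fit the fraction taking violet first against log ratio, and confirm the 0.5 point with new beetles. Judge learning against controls given equal light exposure.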